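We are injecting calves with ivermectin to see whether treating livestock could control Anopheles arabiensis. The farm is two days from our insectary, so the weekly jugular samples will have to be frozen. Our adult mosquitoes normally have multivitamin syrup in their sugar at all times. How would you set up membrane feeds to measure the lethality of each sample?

Most people would thaw plasma and feed it directly, reassured by good engorgement and healthy controls. Yet plasma changes ivermectin's lethality relative to whole blood, lowering it in An. dirus and raising it in An. minimus. You cannot infer even the direction for An. arabiensis. Thawed whole blood is a poor alternative because mosquitoes may refuse it.

Separate and freeze plasma at collection. On feeding day, add fresh, compatible red cells from untreated cattle to a hematocrit of 0.35. The meal then contains 0.65 times the plasma concentration. Before using valuable samples, test whether this mixture matches fresh cattle blood at equal, partly lethal concentrations.

Change the sugar too, since extended vitamins can mask killing. Supply 5% multivitamin syrup in 5% sucrose for just the first 48 adult hours, then 10% sucrose. At 5–7 days, feed after 16–20 hours on water, and follow engorged females for ten days on 10% sucrose.

The apparent survival benefit comes from other species, so include a sucrose-only group to check both background deaths and LC50.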